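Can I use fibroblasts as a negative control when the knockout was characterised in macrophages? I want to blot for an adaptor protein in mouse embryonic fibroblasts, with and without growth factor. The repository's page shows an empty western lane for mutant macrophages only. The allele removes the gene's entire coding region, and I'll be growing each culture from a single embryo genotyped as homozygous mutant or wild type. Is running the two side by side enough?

Yes, that is enough, because your allele removes the entire coding region.

Moving between cell types is a concern when a supposed knockout still has the sequence needed to make protein. A substitution in a splice donor leaves the coding exons in place, and a mouse mutant of that kind can be reported blank in macrophages yet show protein in embryonic fibroblasts. With such an allele, you would first compare your own cells against wild type and a validated null.

Your mutant has no coding sequence left to translate. Neither a change of cell type nor a dose of growth factor can restore it, so a second knockout line would add nothing here.

Load equal amounts of wild-type and mutant lysate, treated and untreated, on one gel, and include a loading control. The adaptor should appear at its expected size in wild type only. Anything visible in clean mutant lysate is background, and if it overlaps your target you should try a different antibody. Go ahead and use these fibroblasts as your negative control.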